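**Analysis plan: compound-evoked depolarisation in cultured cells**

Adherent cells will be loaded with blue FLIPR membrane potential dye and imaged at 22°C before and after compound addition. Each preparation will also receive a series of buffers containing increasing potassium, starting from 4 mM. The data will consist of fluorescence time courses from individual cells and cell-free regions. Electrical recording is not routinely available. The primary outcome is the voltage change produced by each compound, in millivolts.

**Acquisition.** We will subtract background throughout and define F0 as fluorescence in 4 mM K⁺. Steps to 15, 30, 60 and 120 mM will replace Na⁺, with dye and quencher held constant. Each plateau, F, will be read after about 30 seconds to let the dye settle.

**Model.** For each preparation, we will regress ln(F/F0) on ln(K/4) with a free intercept and inspect linearity. Only concentrations above 10 mM will enter, because cells deviate from the Nernst relation near resting K⁺. The slope estimates |z|, the magnitude of the dye's apparent charge.

We will not assign voltages using the Goldman-Hodgkin-Katz equation with literature permeabilities. If these overstate the Na⁺ and Cl⁻ contributions, responses can shrink to about half their true size despite an excellent fit.

**Acceptance criteria.** The Nernst fit can agree with voltage clamp to roughly 10%, but only where K⁺ dominates the potential. That cannot be presumed even for HEK cells, so these rules will precede any conversion.

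- If |z| is around 0.6–0.7, we will proceed.
- If |z| is 1 or more, we will suspect a compressed voltage axis and underestimated changes, review the assigned step voltages, and refit the raw data.
- If |z| is well below 0.6, the cells may depolarise less than predicted, exaggerating changes twofold or more. We will withhold millivolt values until the calibration is verified electrically, preferably by perforated-patch voltage clamp with simultaneous imaging.

**Outcome.** Accepted calibrations will be applied as ΔV = (25.4 mV/|z|) × ln(1 + ΔF/F0). The constant will be scaled with absolute temperature if conditions change.

**Reporting.** Each result will be accompanied by its |z| and described as a change, with no claim about absolute potential. We will note that the expected range has little direct electrical validation and may shift with recording conditions.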